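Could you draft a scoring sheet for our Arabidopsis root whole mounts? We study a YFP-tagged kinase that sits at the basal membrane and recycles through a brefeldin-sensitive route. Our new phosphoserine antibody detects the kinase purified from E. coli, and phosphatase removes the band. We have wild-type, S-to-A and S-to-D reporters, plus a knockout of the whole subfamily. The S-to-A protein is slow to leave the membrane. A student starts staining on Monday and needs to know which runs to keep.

Do not require basal staining in untreated wild type. The sluggish S-to-A protein suggests that phosphorylated kinase leaves the membrane, so the brightest YFP may have no antibody signal. Your band cannot settle this, because kinases can become phosphorylated in bacteria.

First, blot all three variants beside phosphatase-treated wild type. If S-to-D reacts while S-to-A and dephosphorylated protein are faint, try it as the detection control. Its epitope is permanent, so it may stain membranes where wild type cannot, which would also argue against poor penetration.

Next, give wild-type, S-to-A and knockout seedlings vehicle or 10 µM brefeldin A for 30 minutes to trap the departing pool. Measure intensity and YFP correlation separately at membranes and internal bodies, and set cutoffs over independent runs.

Once the pattern is confirmed, have the student keep runs where S-to-D staining follows YFP, treated wild type gains staining in YFP bodies, and treated negatives do not. Discard runs where established positives fail or negatives match them. The precedent is a single antibody, so that pilot matters.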